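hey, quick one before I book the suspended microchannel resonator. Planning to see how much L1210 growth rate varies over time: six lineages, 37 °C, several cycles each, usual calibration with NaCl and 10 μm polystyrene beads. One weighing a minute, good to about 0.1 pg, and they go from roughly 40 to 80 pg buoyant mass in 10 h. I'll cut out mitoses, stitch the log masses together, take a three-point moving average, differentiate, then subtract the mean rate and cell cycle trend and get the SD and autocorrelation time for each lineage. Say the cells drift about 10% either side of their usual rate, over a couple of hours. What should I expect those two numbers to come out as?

Doubling in 10 h gives 0.069/h, so you'd hope for an SD around 0.005–0.007/h and a correlation time of an hour or two. Differentiating amplifies weighing noise, though. Each reading is uncertain by roughly 0.18%, and differencing your moving average amounts to comparing readings three minutes apart. That gives √2 × 0.0018 / 0.05 h, or about 0.05/h, at least seven times your signal, and detrending won't remove it.

Fitting slopes over 45 minutes would cut that to roughly 0.001/h while keeping most of the drift, so book the instrument and use that analysis. As written, expect an SD near 0.05/h and an autocorrelation time of a minute or so, both set by noise.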